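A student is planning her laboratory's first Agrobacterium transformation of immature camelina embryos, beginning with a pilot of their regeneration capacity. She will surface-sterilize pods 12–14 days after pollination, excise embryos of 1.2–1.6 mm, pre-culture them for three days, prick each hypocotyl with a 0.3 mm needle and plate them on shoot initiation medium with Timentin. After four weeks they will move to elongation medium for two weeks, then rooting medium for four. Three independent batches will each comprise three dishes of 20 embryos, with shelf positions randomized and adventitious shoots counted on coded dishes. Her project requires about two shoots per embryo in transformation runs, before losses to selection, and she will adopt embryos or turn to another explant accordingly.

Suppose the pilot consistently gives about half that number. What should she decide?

One shoot per embryo looks like a clear miss, but the target applies to transformation runs, and the pilot embryos never encounter Agrobacterium. The question is whether their yield sets an upper limit on what inoculated embryos could produce.

Several possible objections carry little weight. Embryo age and size are tightly specified, and agreement across three batches makes a poor harvest an unlikely explanation. Timentin can influence regeneration, but it would also be present after inoculation, so it belongs in the pilot. Six weeks of initiation and elongation should reveal most usable shoots. The absence of selection does not matter either, because the requirement is defined before those losses.

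The missing inoculation and co-cultivation are harder to dismiss. It is tempting to assume that they can only lower the yield, since infection often causes browning and cell death. However, adventitious shoots arise through wound responses and local hormone balance, and bacteria entering a pricked hypocotyl can alter both. Infection could extend the response around a very small puncture, recruiting more cells into shoot formation. Some disarmed strains also retain the ability to secrete cytokinin, and co-cultivation adds handling and time on a different medium. The net effect could therefore go in either direction. A doubling is far from assured, but a laboratory new to this system has no basis for excluding it, and repeating the uninoculated pilot would only measure the same condition more precisely. Switching explants now would also mean starting again with tissue whose response to infection is equally unknown.

She should not abandon embryos on this result. The one addition needed is a comparison of mock-treated embryos with embryos inoculated and co-cultivated with her intended strain, without selection, applying the two-shoot criterion to the inoculated group. If that group also falls well short, she should change explants. Whether infection will close the gap is uncertain, but it is fairly clear that deciding now risks discarding a workable explant.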